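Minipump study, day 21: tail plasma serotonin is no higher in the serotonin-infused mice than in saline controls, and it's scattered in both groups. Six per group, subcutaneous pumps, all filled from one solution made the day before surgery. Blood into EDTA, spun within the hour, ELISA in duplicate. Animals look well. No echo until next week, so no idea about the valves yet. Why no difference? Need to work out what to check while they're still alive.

My best bet is that platelet serotonin released during sampling is swamping any difference. Nearly all blood serotonin sits in platelets, tail bleeds activate them, and the scatter in your saline controls points that way. Next is oxidation in the pumps, since serotonin is unstable at 37°C and all yours share one solution. Rapid clearance may also leave plasma barely raised despite good delivery. Mechanical failure of all six pumps is unlikely.

This week, within your protocol's sampling limits, I'd check the following.

- Measure urinary 5-HIAA with creatinine, collected cold, dark and acidified. This is the best quick test of delivery because it bypasses the platelet problem. Run whole-blood serotonin too, since platelets take up much of what stays in circulation.

- Repeat plasma from a free-flowing saphenous or jugular sample into EDTA with prostaglandin E1. Spin promptly at room temperature, about 200 g for 10 minutes, then spin the plasma at 2,000 g or more for 15, staying clear of the pellet. Platelet factor 4 tracking serotonin in your old samples would support a sampling artifact.

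- Examine any leftover solution and assay it against fresh, ideally by HPLC. Browning indicates oxidation, but clear refrigerated stock doesn't vouch for what's in the pumps.

- Check the pump model's rated duration, the dose calculation including salt versus free base, and the implant sites for fluid pockets. Confirm that the ELISA readings fell within the standard curve.

If 5-HIAA is clearly raised, serotonin is getting in, so carry on to echo. If both it and whole blood are flat, suspect the solution or dose. With approval, replace the pumps using freshly made, light-protected solution containing ascorbate, give controls the same vehicle, and test stability at 37°C to set the replacement interval.

Keep the echo either way, though normal valves at four weeks won't prove failed delivery. At explant, measure and assay the residual solution, since pump weight won't tell you what was delivered.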